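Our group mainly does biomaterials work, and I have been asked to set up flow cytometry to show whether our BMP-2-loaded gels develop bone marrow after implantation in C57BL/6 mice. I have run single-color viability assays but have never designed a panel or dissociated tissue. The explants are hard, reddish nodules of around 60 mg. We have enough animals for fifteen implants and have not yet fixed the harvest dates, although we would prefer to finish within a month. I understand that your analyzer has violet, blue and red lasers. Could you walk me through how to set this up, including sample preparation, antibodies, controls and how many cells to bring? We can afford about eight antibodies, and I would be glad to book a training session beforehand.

Harvest at four weeks, using flow on twelve implants and H&E on three to confirm marrow architecture, including sinusoids, megakaryocytes and erythroid precursors. Book training now and practice on femurs.

1. Gently crush nodules in cold PBS with 2% serum and 2 mM EDTA. Filter at 70 µm, lyse red cells and count. Blood cells need no digestion.
2. Bring 1 to 2 million cells per sample in 300 µL, pooling if necessary. Record most of them, since progenitors are rare.
3. Block with anti-CD16/32, then stain for 30 minutes on ice with titrated lineage cocktail FITC, CD45 PerCP-Cy5.5, c-Kit APC, Sca-1 PE-Cy7, CD150 PE and CD48 APC-Cy7. Wash and add DAPI.
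4. Include unstained cells, single-stain beads, DAPI-only cells, fluorescence-minus-one controls, femur and blood.

Inflammation around a gel also yields plenty of CD45-positive cells, so look for live CD45-positive, lineage-negative, c-Kit-positive progenitors well above blood levels. With matching histology, these indicate marrow-like tissue. Sca-1, CD150 and CD48 then identify stem cell candidates.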